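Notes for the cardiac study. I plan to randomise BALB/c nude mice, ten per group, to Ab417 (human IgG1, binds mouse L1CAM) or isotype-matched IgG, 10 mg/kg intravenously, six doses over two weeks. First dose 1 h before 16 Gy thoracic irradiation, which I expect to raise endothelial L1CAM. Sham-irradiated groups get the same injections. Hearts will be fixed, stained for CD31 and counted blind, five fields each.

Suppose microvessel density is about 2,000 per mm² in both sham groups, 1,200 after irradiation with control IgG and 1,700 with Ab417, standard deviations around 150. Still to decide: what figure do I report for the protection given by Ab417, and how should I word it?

Your count reflects CD31-positive profiles per unit area, so it helps to ask what else could move it. One possibility is killing of antibody-coated endothelium, since nude mice retain natural killer cells and human IgG1 can engage mouse Fc receptors. The equal sham densities argue against injury at baseline, although they cannot exclude it once irradiation raises L1CAM. However, such killing would lower the Ab417 count. It could conceal some benefit, but it would not explain an extra 500 vessels per mm², and your result is the net effect either way.

The other concern is a higher count without more vessels. Bound Ab417 could attract a cross-reactive secondary antibody, which a section stained without the CD31 primary would readily reveal, but this is unlikely with cross-adsorbed reagents. Tissue shrinkage could also concentrate vessels, but turning 1,200 into 1,700 would require about 30% less tissue area specifically in the irradiated Ab417 hearts. That is implausible with matched processing and section orientation. If Ab417 did nothing, you would expect both irradiated groups to sit near 1,200. Your gap exceeds three standard deviations, and the sham groups show that the antibody does not simply raise the count on its own.

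Irradiation reduced density by 800 per mm² with control IgG and by 300 with Ab417, so the protection is 500/800, or about 63%. Taking the standard deviations as between mice, rough 95% confidence limits are 45% to 80%. You could write: "Ab417 prevented about 63% of the radiation-induced loss of CD31-positive cardiac microvessel density in BALB/c nude mice, maintaining 85% of sham density compared with 60% with control IgG (1,700 versus 1,200 per mm²; sham 2,000)." Keep the claim to microvessel density, since perfusion and cardiac function were not measured.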